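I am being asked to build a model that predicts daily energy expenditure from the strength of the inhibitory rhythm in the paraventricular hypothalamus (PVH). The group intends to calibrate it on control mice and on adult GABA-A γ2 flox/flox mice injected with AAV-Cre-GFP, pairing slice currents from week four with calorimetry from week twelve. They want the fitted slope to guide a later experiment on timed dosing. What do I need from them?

The slope means something only if both measurements describe the same population of neurons, and here they will not. Adult γ2 deletion in the mouse PVH leads to apoptosis by week eight and tissue loss by week twelve. I would be pairing currents from survivors with metabolism from a damaged nucleus, then assigning the whole difference to rhythm. Cell loss may contribute to the metabolic change, and these data could not tell me how much. I cannot treat week four as intact either, because the onset is uncertain.

I need calibration animals in which adult Cre injection swaps native γ2 for a constitutive Rosa26 copy. That flattens the rhythms in currents and energy expenditure without detectable apoptosis at 14–15 weeks. I also need protein measurements at zeitgeber times 0, 6, 12 and 18 showing a steady, near-native amount, or my slope might reflect γ2 dosage.

Finally, I want neuron counts and cleaved caspase-3 staining against injected controls at recording and at the endpoint. I will request the replacement cohort and fit the model once those checks pass.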